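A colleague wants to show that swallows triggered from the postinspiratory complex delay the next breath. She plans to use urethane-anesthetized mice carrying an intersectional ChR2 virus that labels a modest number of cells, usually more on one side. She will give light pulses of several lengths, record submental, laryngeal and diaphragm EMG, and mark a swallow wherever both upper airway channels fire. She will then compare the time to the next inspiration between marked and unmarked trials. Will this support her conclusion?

Most people would start by averaging the delay across all the marked trials, but that average may include events that cannot be called swallows. With reduced, uneven expression in this preparation, light can produce a two-channel response that peaks in the larynx first and lengthens with the pulse. Any breathing delay on those trials would be credited to swallowing, so the plan does not yet support her claim.

She should first record reference swallows with 0.1 cc of oral water, in the mice that respond to it. For each light response, she should subtract the submental peak time from the laryngeal peak time, then plot burst duration against pulse length for each mouse. Swallows have a positive lag, outlast short pulses and hold their duration. Size is a poor guide, because light-evoked swallows are about a third shorter than water swallows and can be weaker.

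I recommend calculating the swallow-related delay only from events that pass these checks. Responses with a negative lag and growing duration should be labeled ambiguous, with their breathing delays reported separately.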